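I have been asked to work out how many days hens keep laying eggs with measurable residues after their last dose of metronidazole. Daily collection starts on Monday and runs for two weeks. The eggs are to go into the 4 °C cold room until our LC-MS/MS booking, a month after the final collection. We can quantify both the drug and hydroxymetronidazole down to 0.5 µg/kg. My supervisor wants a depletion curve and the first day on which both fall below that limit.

My answer depends on the weakest eggs, and those are the ones that the cold room could turn negative. A month at 4 °C leaves roughly 0.40 of the metronidazole and 0.25 of the metabolite. An egg laid with 1.6 µg/kg of hydroxymetronidazole would hold about 0.4, so I would declare the hens clear too early. Earlier eggs would wait longer, distorting the curve as well. Internal standards added at extraction cannot account for any of this.

I will therefore homogenise each egg on collection day and freeze single-use portions at −20 °C, keeping the eggs separate. I can only count on a month of frozen stability, so I need an earlier booking or a check covering six weeks. I will also request brief instrument access to assay some eggs fresh, then retest them in replicate and divide stored by initial results.

Could I simply scale up refrigerated results? No, those fractions rest on thin evidence and are only for planning. I will fit measured concentrations and list each sample's storage time and temperature.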